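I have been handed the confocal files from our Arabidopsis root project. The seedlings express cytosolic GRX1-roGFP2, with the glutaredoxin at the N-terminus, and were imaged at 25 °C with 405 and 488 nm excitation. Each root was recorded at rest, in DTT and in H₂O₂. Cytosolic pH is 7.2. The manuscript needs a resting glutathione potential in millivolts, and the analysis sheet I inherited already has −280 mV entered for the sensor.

Fluorescence ratios only tell me how far the cytosol sits from the midpoint of the protein I imaged, so any error in that midpoint passes straight into my answer. The sheet's −280 mV belongs to free roGFP2. I would like to argue that glutaredoxin is a catalyst and cannot move an equilibrium, but attaching it also changes the sensor protein. The fusion's midpoint is about −290 mV, so the sheet would make our roots roughly 10 mV too oxidizing. That figure rests on limited evidence and the mechanism is unproven, so I should check it.

The sensor itself is a sensible choice, since I expect normal cytosol to lie within about 30 mV of its midpoint. My plan is as follows.

First, I will equilibrate purified free and fused proteins side by side for 2–3 hours in degassed pH 7.0 buffers with graded ratios of reduced to oxidized DTT, taking −323 mV as the standard potential.

Second, I will convert background-corrected 405/488 ratios with OxD = (R − Rred)/[k(Rox − R) + (R − Rred)], where k is oxidized over reduced intensity at 488 nm. The cuvettes and the roots each need their own k and their own DTT and H₂O₂ endpoints.

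Third, I will fit E = E°′ + 12.85 ln[OxD/(1 − OxD)] to the titrations. If the fusion reproducibly comes out more negative, I will believe it. If I cannot get purified protein, I will use −290 mV.

Fourth, I will put the root OxD into that equation and subtract 59.16 × (7.2 − 7), or 11.8 mV. A root at 20% oxidation would give about −320 mV, where the old sheet would say −310 mV.

Finally, I will flag roots outside roughly 10–90% oxidation, repeat borderline measurements with an overlapping sensor using its own midpoint, and state the midpoint and pH in the manuscript.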